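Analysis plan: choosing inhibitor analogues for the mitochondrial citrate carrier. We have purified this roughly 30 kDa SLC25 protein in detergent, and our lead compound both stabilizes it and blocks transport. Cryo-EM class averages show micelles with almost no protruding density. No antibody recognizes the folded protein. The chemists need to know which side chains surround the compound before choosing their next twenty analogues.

Most groups would fuse BRIL into a loop and add its Fab. But even junctions predicted to be helical can bend, so aligning on the Fab can blur the pocket. We will first borrow a relative's nanobody site.

The donor is uncoupling protein 1, whose published nanobody binds the loop between helices 4 and 5. If our equivalent loop is similar in length, poorly conserved and tolerant of mutation, we will superpose the structures and swap about 20 residues. Crossovers will fall where the backbones agree, in helical register and without linkers. We will also copy nearby donor residues that support the loop or touch the nanobody.

We will give the nanobody the NabFab-contacting framework residues of TC-Nb4, add NabFab and the elbow-stiffening anti-Fab nanobody, and confirm that all four components coelute.

This approach rests on one target, so expression, transport and inhibition must be checked against wild type. Analogue design will begin only when pocket side chains are resolved, and will ignore the grafted loop. BRIL remains our fallback.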